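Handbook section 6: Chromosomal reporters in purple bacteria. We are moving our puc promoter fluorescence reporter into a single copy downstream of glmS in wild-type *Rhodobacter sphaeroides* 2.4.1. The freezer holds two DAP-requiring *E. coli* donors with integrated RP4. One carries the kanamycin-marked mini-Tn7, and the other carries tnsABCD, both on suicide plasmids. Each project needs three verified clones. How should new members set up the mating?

Add a fourth strain, a DAP-requiring helper carrying pEVS104, from the first attempt. Mating only the donors and recipient can yield no colonies. The helper looks redundant but improves recovery, for unknown reasons.

1. Wash cultures and adjust them to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
2. Pellet at 4,000 × g and spot on antibiotic-free DAP agar at 30°C. Try four hours and overnight, because these conditions are only starting points.
3. Resuspend in 1 mL. Plate dilutions and the concentrated remainder on Sistrom's kanamycin agar, omitting DAP to eliminate *E. coli*.
4. In parallel, give the recipient a replicating pBBR1 plasmid constitutively expressing tnsABCD. Grow it under selection, then mate in the transposon. This substantially improves recovery, probably because transient transposase expression is limiting.
5. Cure those integrants by growing them unselected for a day and patching twenty. Expect roughly a third to lose the plasmid marker.
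6. Confirm the junction by PCR, since resistance alone does not establish location.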